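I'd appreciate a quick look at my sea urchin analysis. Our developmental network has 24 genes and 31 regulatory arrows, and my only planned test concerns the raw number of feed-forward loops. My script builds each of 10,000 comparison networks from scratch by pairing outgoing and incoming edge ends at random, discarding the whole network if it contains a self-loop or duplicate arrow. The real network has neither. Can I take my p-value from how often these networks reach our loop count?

Yes, go ahead. Significance can swing between reruns when random networks are made by successive edge switches, because each then resembles the last. Yours are built afresh, with invalid attempts rejected whole, so they are independent, uniform draws and there are no chains to compare. You also count loops directly, so no shifting subgraph total clouds the interpretation.

Let b be the number of comparison networks with at least your observed count, and report p = (b + 1)/10,001. Include the observed count divided by the random mean, and describe how the networks were generated.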